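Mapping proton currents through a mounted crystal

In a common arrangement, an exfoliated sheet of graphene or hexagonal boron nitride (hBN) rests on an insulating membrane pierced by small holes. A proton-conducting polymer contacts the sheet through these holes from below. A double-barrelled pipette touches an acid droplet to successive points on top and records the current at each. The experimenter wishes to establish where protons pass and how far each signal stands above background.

The solid support cannot automatically serve as a blank. Where the crystal wrinkles, it encloses a cavity, and a cavity that opens into a hole can carry protons onward to the polymer. Genuine current may then extend micrometres across intact support. Pooling it inflates the background, while dismissing it as leakage loses real transport. Proceed as follows.

1. Determine the local thickness. Monolayer hBN conducts readily, while four layers should give nothing detectable. Weaker wrinkle signals in two or three layers are plausible but untested.
2. Acquire height and adhesion images by atomic force microscopy after polymer coating, which itself produces wrinkles. Follow ridges a few nanometres high and tens of nanometres wide to their ends, including at holes outside the current map.
3. Use settled currents, such as the final 100 ms of a 500 ms dwell. Verify from the current between the barrels that bright and dark pixels wet similarly.
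4. Define the blank on flat supported crystal, well clear of wrinkles and rims. Expect instrument noise, of order 10 fA.
5. Superimpose current and morphology. This is the decisive step. A line following a wrinkle to a hole supports channel transport, and will look about as wide as the droplet. Unconnected activity calls for a search for leakage or damage.
6. Plot separate histograms of log current for flat support, supported wrinkles, and the wrinkled, rim and featureless regions over holes. Strain appears to ease crossing, so bright wrinkles and rims need not be defective.
7. Confirm that bare polymer gives much larger currents, that thick hBN gives none, and that any graphene lacks a Raman D peak.

Evidence for conduction over the support is slight and confined to monolayer hBN. Trapped water is the presumed carrier, and neither range nor typical current is established, so test each sample by overlay. In vapour-grown films, pinholes and grain boundaries may dominate instead.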